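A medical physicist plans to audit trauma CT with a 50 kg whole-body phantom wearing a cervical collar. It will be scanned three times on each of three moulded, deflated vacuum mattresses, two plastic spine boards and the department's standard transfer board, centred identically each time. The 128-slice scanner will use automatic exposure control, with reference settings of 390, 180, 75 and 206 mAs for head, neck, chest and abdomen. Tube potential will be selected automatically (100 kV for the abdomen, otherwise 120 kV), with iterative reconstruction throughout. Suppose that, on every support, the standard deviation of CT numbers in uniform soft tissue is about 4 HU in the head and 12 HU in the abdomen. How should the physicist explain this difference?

The standard deviation measures image noise, which rises as fewer photons reach the detector. The supports could absorb enough to matter only if they were substantially attenuating, but they are thin or low in density, exposure control compensates, and the values match those on the standard transfer board.

The head protocol uses 390 reference mAs at 120 kV, against 206 at 100 kV, which alone predicts roughly 1.7 times more abdominal noise. The abdomen's greater thickness and any differences in kernel or slice width plausibly supply the rest.

The threefold difference therefore reflects body size and protocol, with head scans deliberately made less noisy to show subtle brain contrast.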